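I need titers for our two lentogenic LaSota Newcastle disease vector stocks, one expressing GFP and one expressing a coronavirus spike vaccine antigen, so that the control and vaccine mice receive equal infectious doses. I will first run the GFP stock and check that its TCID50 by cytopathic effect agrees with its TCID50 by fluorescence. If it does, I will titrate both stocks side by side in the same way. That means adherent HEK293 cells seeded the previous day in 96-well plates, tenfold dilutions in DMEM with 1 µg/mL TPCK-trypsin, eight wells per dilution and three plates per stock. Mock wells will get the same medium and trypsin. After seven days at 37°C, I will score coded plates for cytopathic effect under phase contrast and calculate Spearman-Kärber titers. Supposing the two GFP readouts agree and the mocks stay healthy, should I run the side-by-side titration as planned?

Equal dosing requires that an infected well be equally likely to score positive whichever virus is in it. Several things favor that. Trypsin supplies the fusion protein cleavage that LaSota needs to spread, and healthy mocks would show that the cells tolerate a week in that medium. Coding the plates restrains my expectations, and 24 wells per dilution should keep sampling error well below a twofold difference for each titer.

Agreement with fluorescence would add that wells infected by the GFP virus reliably develop visible damage. But does that tell me anything firm about the spike virus? Its insert is around five times longer, and a large extra gene can slow replication. It also makes a membrane glycoprotein that may alter particle assembly or cell fusion. At the endpoint, a well starts with about one infectious unit, and I see it only if repeated rounds of spread damage the monolayer. A lentogenic virus may have little margin for doing so, especially as the trypsin loses activity over the week.

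If the spike virus spreads more slowly, its endpoint wells could be infected and still look normal. Missing one tenfold dilution would make me underestimate its titer tenfold, and so give the vaccine mice ten times the infectious dose of the controls. Stronger innate responses or side effects could then be wrongly credited to spike. Extra fusion might instead make its wells easier to score, but my GFP check is blind to either change, and replicate plates would share any bias.

I do not know that the two viruses differ, but the stock I have not validated is the one with more reason to misbehave. I will run the side-by-side titration with one change. After scoring cytopathic effect, I will fix the same plates and immunostain both sets for a Newcastle disease virus protein, such as nucleoprotein, using the mocks to set background. The doses will come from those staining titers, which detect infection in both stocks whether or not the cells look sick.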